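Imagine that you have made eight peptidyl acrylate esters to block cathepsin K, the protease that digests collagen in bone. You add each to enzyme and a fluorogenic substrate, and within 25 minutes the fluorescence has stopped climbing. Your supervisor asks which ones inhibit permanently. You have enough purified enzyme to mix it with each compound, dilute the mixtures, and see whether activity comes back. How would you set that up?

Most of you would incubate for an hour, since the curves were flat well before then. But a flat curve tells you only that the enzyme is occupied. With a mild Michael acceptor, it may sit for hours in a tight complex that can still come apart. Dilute too early, and a slow inactivator looks reversible. Even five half-lives taken from those curves may fall short.

So here is the decision that matters most: preincubate every compound for both 1 hour and 12 hours. Close analogues can differ, so test all eight. Use, say, 100 nM enzyme and 500 nM inhibitor. Give each duration its own vehicle tube, because a protease can lose a sizeable share of its activity overnight, and a fresh control would credit that loss to your compound. Carry known reversible and irreversible inhibitors through both times too.

Next, dilute 100-fold into substrate at about five times Km. Fit curved traces to P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. Here P is product, vᵢ and vₛ are the initial and final rates, and k is the recovery rate constant. Divide vₛ by the matching control rate to get recovery, R.

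Is R negligible both times? That is irreversible on this timescale. Substantial and steady? That is reversible over the period tested. Heading towards zero? Provisionally call it slow irreversible inactivation. If it is still dropping, add time points and, assuming first-order loss, use the slope of ln R against preincubation time to estimate the wait. Always state your times.

Why provisionally? The slow final step is inferred, incomplete binding can inflate early recovery, and tight reversible inhibitors can also recover poorly. Look for traces bending upward, then remove free inhibitor and see whether the adduct survives high collision energy in native mass spectrometry. Finally, twelve hours is only a starting point. Check that enzyme and compound last that long, and start afresh for each new enzyme.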